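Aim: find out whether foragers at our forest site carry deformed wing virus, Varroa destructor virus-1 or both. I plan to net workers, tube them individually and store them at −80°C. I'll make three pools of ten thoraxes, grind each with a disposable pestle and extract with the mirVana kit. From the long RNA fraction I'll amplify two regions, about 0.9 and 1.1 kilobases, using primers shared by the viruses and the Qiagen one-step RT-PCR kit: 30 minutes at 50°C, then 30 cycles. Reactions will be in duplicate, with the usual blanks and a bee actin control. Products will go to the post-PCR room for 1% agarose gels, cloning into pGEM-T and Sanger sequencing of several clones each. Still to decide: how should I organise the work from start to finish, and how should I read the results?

Shared primers amplify either virus, so bands show presence and sequences give identity. Could stray template mimic infection? That would require transfer that the blanks miss, which is unlikely with individual tubes, disposable pestles, duplicates and a separate post-PCR room.

I'll work one way, from extraction through reaction setup to gels, cloning and sequencing. With clean blanks, correctly sized bands in both duplicates mean the pool carries virus. Actin alone means none was detected, and no actin means repeating the extraction. I'll compare clones with both references: finding both types indicates both viruses, while regions that consistently disagree suggest a recombinant. Several clones can establish the common types but may miss rare ones.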